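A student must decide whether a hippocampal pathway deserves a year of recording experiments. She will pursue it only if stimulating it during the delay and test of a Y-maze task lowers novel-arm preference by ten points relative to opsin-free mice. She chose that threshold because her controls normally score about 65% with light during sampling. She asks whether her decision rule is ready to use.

1. What could make her wrongly abandon the pathway?

Delay-plus-test light alone can lower controls to around 50–55%. Even abolishing their remaining preference would then miss her ten-point threshold.

2. What should she do first?

Because this risk rests on limited evidence, she should compare tethered, opsin-free mice under both timings and no light. She should proceed only with clear preference under the new timing, resetting her threshold from that margin above 50%.

3. What if both final groups score 50%?

The assay has failed, so judging the pathway requires another task.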